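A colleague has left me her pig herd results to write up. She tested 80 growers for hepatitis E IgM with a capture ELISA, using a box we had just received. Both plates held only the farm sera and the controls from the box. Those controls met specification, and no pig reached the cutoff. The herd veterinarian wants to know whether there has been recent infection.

Before I reassure anyone, I need proof that these reagents can detect an infected pig. The boxed controls might be something like biotinylated IgM, which colours the well even when the antigen or detection antibody is useless. An infected herd would then give exactly these readings.

I will get pig serum independently confirmed to contain hepatitis E IgM, ideally at a low but repeatable level, and rerun the samples beside it and a negative serum. Only if it comes up positive will I trust the negatives. Otherwise, I will send the samples for another validated test.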